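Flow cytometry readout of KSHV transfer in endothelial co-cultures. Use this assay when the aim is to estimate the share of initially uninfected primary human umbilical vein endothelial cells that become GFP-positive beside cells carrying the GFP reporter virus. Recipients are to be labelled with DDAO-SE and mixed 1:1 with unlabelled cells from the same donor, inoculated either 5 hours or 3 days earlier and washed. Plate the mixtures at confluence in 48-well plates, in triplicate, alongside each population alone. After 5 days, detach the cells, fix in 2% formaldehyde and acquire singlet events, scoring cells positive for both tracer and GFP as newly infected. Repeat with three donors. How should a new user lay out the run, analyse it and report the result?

Your cytometer will report far-red dye and GFP in the same event, so consider what could hide or imitate that pairing. The tracer could fade, but DDAO-SE binds proteins covalently and confluent endothelial cells divide slowly. Even two divisions cost only fourfold, whereas good labelling usually starts roughly a hundredfold above background. Your day 5 recipient-only wells will show the remaining separation.

Without any infection, double positives could come from stuck-together cells or uptake of labelled debris. Singlet gating removes most doublets, and debris generally gives much dimmer signals than true labelling or GFP expression, so this should be a small background. Mixing the separately cultured populations just before fixation estimates the doublet contribution.

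Residual inoculum may also survive washing, particularly on the 5-hour cells. Recipients infected that way still count towards your stated aim, but you should not assume that their virus was newly produced.

The assay is sound as planned. For each donor and inoculation time, plate triplicate 1:1 mixtures, labelled recipients alone and inoculated cells alone, with some unlabelled, uninfected cells for instrument setup. On day 5, detach thoroughly, fix and acquire roughly 10,000 singlets per well where yield allows. Gate intact cells, then singlets, then tracer-positive cells, setting the tracer boundary above the inoculated-only population and the GFP boundary from recipients alone. Divide double positives by all tracer-positive cells, multiply by 100 and subtract the recipient-only background. Average the wells within each donor, then report the three donor values with their mean and spread for each inoculation time, as the percentage of recipients GFP-positive after five days. Give the GFP-positive percentage of the inoculated population alongside it.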